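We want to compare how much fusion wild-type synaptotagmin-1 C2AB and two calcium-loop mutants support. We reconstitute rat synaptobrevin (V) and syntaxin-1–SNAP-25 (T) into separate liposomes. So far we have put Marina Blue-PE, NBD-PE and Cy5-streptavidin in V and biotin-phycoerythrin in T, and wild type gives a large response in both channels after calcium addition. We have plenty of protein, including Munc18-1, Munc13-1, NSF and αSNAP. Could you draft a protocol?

The essential addition is to run every variant with the probes reversed as well. With C2AB, your arrangement can give far stronger signals than its mirror image, and replicates and leakage controls will miss this.

1. Make four batches. V1 and T2 receive 1.5 mol% of each lipid dye plus trapped Cy5-streptavidin. T1 and V2 receive trapped biotin-phycoerythrin.
2. Begin at 1:600 protein:lipid, 0.25 mM lipid per population and 4 µM of each content probe during loading. Excess Cy5-streptavidin may worsen content asymmetry.
3. Check that corresponding batches match in lipid concentration, protein incorporation, size and probe spectra with and without detergent. Mismatches could imitate a labeling effect.
4. Run V1 + T1 beside V2 + T2 for every condition, across independent preparations. Add 5 µM unlabeled streptavidin outside, except in the detergent calibration of the content signal.
5. Include Munc18-1, Munc13-1, NSF and αSNAP together as an efficient reference, which should be nearly symmetric.
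6. Calibrate lipid FRET at several dye densities in both membrane types. Use E = 1 − F/F₀, where F and F₀ are dilution-corrected donor intensities before and after detergent. At starting density x, one round of equal-sized fusion gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), only about 15–20% at 1.5 mol%.
7. Titrate each content probe against the other. Added Cy5-streptavidin should saturate near 1:1, while added phycoerythrin may still increase the signal at fourfold excess.

Report the orientations separately for each variant. If they differ beyond preparation variability, do not present either, or their average, as the extent of fusion. Dye transfer and repeated fusion by a subset of liposomes are plausible but unproven causes. Agreement, together with content mixing and calibration, supports a fusion estimate. No general correction exists and lipid composition may matter, so do not assume that the mutants share the wild type's asymmetry.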